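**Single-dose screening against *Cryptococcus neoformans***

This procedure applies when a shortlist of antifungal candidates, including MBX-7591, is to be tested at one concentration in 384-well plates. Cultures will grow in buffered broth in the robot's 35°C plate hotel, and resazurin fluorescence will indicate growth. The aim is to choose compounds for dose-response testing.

1. Dispense every plate twice from one inoculum, with breathable seals, so that the copies are comparable.
2. Incubate one in air and one in 5% CO2 at 35°C. In broth dilution tests, MBX-7591 inhibits this yeast in CO2 but barely in air. Any candidate sharing that behavior, which cannot be assumed either way, would be lost in an air-only screen.
3. Normalize to each plate's untreated wells, because baseline growth can differ, and record both results.
4. Advance compounds that give useful inhibition in either atmosphere.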